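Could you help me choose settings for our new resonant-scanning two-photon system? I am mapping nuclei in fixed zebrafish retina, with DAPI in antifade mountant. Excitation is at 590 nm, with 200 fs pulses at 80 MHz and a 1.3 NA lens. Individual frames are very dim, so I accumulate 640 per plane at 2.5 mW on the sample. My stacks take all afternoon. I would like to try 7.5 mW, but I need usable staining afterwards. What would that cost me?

It will probably cost about the same bleaching per finished plane. The familiar cubic rule would predict 27 times faster fading, but it is an unsafe default for DNA stains. With your pulses, fixed DAPI should have a bleaching exponent b above 1 and no greater than 2, against a signal exponent s of about 1.7. Resonant scanning divides the exposure into shorter visits, and the same accounting applies.

Your power ratio r is 3. Each frame bleaches r^b times as much, or 3–9 times, while the frame count changes by r^(−s), from 640 to about 100. Their product, r^(b−s), is roughly 0.5–1.4. Allow for 1.4, or about 1.8 if saturation holds your signal gain to fivefold. These are calculated doses with little data behind them, so confirm them on your scanner.

First, take a spare stained retina in the same mountant, since both DNA binding and antifade affect the dye. Keep zoom and scan speed fixed.

Next, measure signal per frame, S, at several sample powers. Fit s on a log–log plot below any flattening, which may begin around 7 mW. Then drop back to 2.5 mW. If the original signal returns, the flattening was saturation, whereas a persistent deficit is bleaching.

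Now record fading on untouched fields at 2.5, 5 and 7.5 mW, and correct for laser drift. Fit the rate per frame, k, taking the initial slope if a curve is not exponential. Get b by regressing log k on log power.

Compare k/S across the settings and pick the quickest whose bleaching per photon you can afford. With exponential decay, N frames remove a fraction 1 − exp(−kN).

Finally, acquire stacks at matched counts and examine residual brightness, structure and nuclear positions. If you change wavelength, repeat everything and compare unnormalised curves, because a setting that fades faster can remain brighter for many frames.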